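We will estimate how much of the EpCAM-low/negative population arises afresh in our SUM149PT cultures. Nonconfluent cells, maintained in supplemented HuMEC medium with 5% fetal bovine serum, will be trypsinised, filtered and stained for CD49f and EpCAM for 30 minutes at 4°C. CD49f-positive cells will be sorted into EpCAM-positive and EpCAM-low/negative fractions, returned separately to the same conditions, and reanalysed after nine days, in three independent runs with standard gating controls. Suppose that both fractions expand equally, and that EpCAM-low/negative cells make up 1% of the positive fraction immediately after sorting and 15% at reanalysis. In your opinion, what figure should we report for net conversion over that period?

The EpCAM-low/negative cells present at day nine have two possible origins: descendants of cells carried through the sort, and cells newly derived from the positive population. Carry-over could explain the whole result only if the initial 1% outgrew the rest by roughly seventeenfold. Since both fractions expand equally, those cells should still account for about 1% of the culture.

Serum deserves consideration because it can influence differentiation in mammary cells. Here, however, the same 5% serum is present before and after sorting and in both fractions, so the experiment introduces no change of medium. The question also concerns conversion in these particular cultures. Any influence of serum is therefore part of the process being measured. The figure might differ in another medium, but it needs no correction in this one.

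A measurement artefact is the other possibility, since trypsin can reduce surface EpCAM and cells near a gate can be classified differently on a second reading. To account for the result, this would have to misplace about one cell in seven at day nine. The immediate reanalysis found only 1% beyond the gate, and the cells had already been trypsinised when first selected as positive. With the same harvesting, staining and gates, a shift that large is unlikely. The antibody bound at sorting should also have been largely lost or diluted over nine days.

The calculation is therefore 15% minus 1%, or 14 percentage points. Expressed relative to the 99% that began positive, it is 14/99, or 14.1%, which is effectively the same. The figure to report is about 14% net conversion over nine days under these culture conditions, meaning that roughly 93% of the final EpCAM-low/negative population in the positive-sorted culture arose afresh. This includes the descendants of converted cells and is net of any reversion, so it is not a count of individual switching events.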